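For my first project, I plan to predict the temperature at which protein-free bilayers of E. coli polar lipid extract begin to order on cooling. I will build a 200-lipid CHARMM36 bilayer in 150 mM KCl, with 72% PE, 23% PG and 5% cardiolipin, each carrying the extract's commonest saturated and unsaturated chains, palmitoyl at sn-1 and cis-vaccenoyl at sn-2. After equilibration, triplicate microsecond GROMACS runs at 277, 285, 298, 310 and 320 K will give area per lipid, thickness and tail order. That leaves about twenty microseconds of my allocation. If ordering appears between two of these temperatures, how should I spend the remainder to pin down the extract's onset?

Before narrowing the interval, consider whose transition it would bracket. Your headgroup ratios are reasonable, and 150 mM KCl is a sensible background. A 200-lipid patch is also adequate for fluid-phase area and thickness, although its size can affect a transition.

The chains matter more. You give every lipid the same saturated and unsaturated pairing, whereas the extract also contains palmitoleoyl, cyclopropane and shorter chains, in various combinations. Pairing alone can move a melting point by tens of kelvin: dipalmitoyl PE melts near 336 K and palmitoyl-oleoyl PE near 298 K. A mixture orders over a range, beginning with domains enriched in its higher-melting species. Using the commonest chains can therefore reproduce the fluid bilayer well while missing the onset, and because you omit both higher- and lower-melting species, you cannot assume the errors cancel or even know their net sign.

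There is also a kinetic problem. A fluid patch can stay supercooled for much longer than a microsecond, so the temperature at which ordering first appears partly reflects nucleation. Triplicates can all share that bias. Spending twenty microseconds on intermediate temperatures could give you a tight bracket while leaving both errors intact.

That makes the risk of a precise answer for the wrong membrane too high to justify finer spacing. Use the first series only as a rough guide, and spend the remainder on a rebuilt bilayer that represents the extract's molecular species, using supplier or lipidomics data for the relevant material. Start it with adjoining ordered and fluid regions and follow whether the ordered region grows or shrinks, for example at five temperatures with two runs of two microseconds each. Lipid sorting will still be incomplete, so report an approximate range, and check it against a calorimetric cooling scan of the extract in the same buffer before calling it the extract's onset.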